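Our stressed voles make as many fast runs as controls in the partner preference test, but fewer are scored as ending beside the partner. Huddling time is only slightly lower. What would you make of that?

I'd suspect the scoring of run endings before concluding that stress weakened the bond. The voles run as often and huddle nearly as much, so they are evidently still reaching the partner. There are three main possibilities, likeliest first.

- The scored run may end before the approach does. A speed threshold captures only the fastest part of a trip, so if stressed voles slow down earlier or pause and then walk the last stretch, their runs end before they arrive. Rescore origins and destinations with about one second of track added on each side, keeping the original runs for counts and speeds. The right window for voles is uncertain, so check it on video and try half and double. Pauses may call for three to five seconds, but longer windows also catch more chance contacts.
- Tracking may fail on contact. Two voles often merge or swap identities, so the run appears to end early or elsewhere. A fixed partner zone can also miss a tethered animal that has moved. Either could bias one group if its cages, recording days or partners' positions differed. Correct those tracks and score distance to the partner's actual position.
- More runs may really go elsewhere. Darts to corners or the empty chamber would suggest startle or escape, while runs to the stranger would suggest reduced selectivity. Fewer but longer visits could still preserve huddling time.

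To tell these apart, watch about 20 runs per group that were scored as ending away from the partner, sampled across animals, with tracks and zones overlaid and treatment hidden. Keep watching for a few seconds after each. A vole that slows and walks in means the threshold cut the approach short, one already beside its partner means a tracking or zone error, and one that heads elsewhere means a changed destination. Plot endpoints by cage too, since a cluster just outside the zone suggests a misplaced boundary or slowing before arrival. If contact can't be tracked reliably, let the software find the runs and score their destinations by hand.

Compare the proportion of partner-directed runs with the vole as the unit, counting only trips that start away from the partner, and report it with and without the added track. Partner versus stranger huddling remains your main measure of the bond. If that holds, I'd report preserved partner preference, with altered approach if the added track removes the difference, or altered destinations if it survives these checks.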